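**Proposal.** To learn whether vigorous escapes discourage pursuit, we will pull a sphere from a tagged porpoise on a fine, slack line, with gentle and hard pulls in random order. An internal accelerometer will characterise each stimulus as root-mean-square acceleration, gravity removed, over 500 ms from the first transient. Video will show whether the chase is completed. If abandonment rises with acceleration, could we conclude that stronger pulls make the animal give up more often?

**Review.** Describing a stimulus from within the target invites caution, because a sensor there may pick up motion that the subject never senses. A sphere turning on a tightening line is such a case: its echo stays much the same, so the opening 100 ms or so probably escapes the porpoise. This does its damage when onset is used to start a reaction clock, which is why latencies are counted from the turning point of the echo trace.

Your sensor, though, is grading the strength of the pull, and your outcome is a yes or no with no clock attached. The 500 ms average is the appropriate measure for that purpose. With order randomised, the conclusion would hold for this animal. Use the accelerometer as proposed.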